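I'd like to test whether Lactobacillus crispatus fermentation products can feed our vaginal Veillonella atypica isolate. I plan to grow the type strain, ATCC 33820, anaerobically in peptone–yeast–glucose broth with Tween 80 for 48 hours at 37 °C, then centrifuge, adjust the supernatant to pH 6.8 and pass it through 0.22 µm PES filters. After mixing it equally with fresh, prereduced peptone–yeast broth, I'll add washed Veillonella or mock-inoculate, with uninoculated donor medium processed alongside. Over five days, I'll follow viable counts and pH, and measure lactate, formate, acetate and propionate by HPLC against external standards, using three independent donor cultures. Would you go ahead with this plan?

We can check this by following the carbon. L. crispatus ferments glucose mainly to lactate, and V. atypica converts lactate to propionate and acetate. Peptone, yeast extract, glucose and Tween 80 should support the donor, and even moderate growth should leave enough lactate to measure after a twofold dilution. The donor makes both lactate isomers, which ordinary HPLC won't separate, but Veillonella can generally use both, so total lactate serves our purpose.

Could the supernatant harm the recipient? Acidity is the obvious threat, but we neutralize it and follow pH afterward. Hydrogen peroxide production depends on oxygen, so an anaerobic donor culture should contain little. Handling may introduce some air, but mixing with prereduced broth and continuing anaerobically should limit the effect. That fresh broth also replaces nutrients the donor has used.

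Could we see apparent feeding for the wrong reason? Leftover glucose would matter for many recipients, but V. atypica doesn't ferment it. Peptone and yeast extract might support some growth, which the processed, uninoculated donor medium will reveal. Washing limits lactate carried in with the inoculum, filtration removes donor cells, and the mock inoculation shows whether the acids change without Veillonella. Counts could fall once lactate runs out, but the time course and accumulated products keep us from mistaking that for a failure to grow.

The convincing pattern would be growth above the medium control, with lactate falling as propionate and acetate rise. That would show the isolate can feed on the donor's products near neutral pH. Whether it does so at vaginal acidity is a separate question.

None of these risks looks large enough to justify a change, and I am fairly confident the design answers what you are asking. We should go ahead as planned.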